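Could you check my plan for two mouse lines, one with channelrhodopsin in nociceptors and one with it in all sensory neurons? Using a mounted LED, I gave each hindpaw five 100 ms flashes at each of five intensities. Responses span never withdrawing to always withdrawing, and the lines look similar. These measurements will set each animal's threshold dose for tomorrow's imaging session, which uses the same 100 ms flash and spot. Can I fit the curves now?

Yes, go ahead. For each mouse, fit logit(p) = a + b × I, where p is withdrawal probability and I is intensity, and take −a/b as its 50% threshold. Confirm that the estimate lies within your tested range.

Similar flash responses can mislead when they are used to claim that lines behave alike generally, since gradual illumination may expose differences in latency and consistency. Your numbers will only calibrate the identical flash tomorrow, so nothing is being extended to another time course. Ramps would add nothing to that calibration.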